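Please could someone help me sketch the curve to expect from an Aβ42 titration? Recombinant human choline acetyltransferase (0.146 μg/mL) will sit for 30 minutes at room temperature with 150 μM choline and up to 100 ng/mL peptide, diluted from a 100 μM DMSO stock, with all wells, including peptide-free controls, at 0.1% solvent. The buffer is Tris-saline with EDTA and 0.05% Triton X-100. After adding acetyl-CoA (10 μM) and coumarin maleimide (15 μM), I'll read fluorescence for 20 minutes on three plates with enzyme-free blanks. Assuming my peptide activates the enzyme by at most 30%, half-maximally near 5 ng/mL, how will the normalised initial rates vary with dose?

I'll put everything in molar terms first. The enzyme is roughly 2 nM, while 5 ng/mL Aβ42 is about 1.1 nM and 100 ng/mL is about 22 nM. The midpoint is therefore comparable to the enzyme concentration, and binding could deplete the free peptide. That could make the curve somewhat steeper than a simple hyperbola and would prevent me from calling the midpoint a dissociation constant. It doesn't move a midpoint already specified in terms of added peptide.

Could DMSO distort the rates? The top dose brings in only about 0.02% from the stock, and every well is made up to 0.1%. Any effect of that small amount is shared with the controls and divides out, so it cannot create a dose trend.

Then I'll check what runs out. Acetyl-CoA limits the product to 10 μM, which consumes at most 7% of the choline and leaves the 15 μM dye in excess. A linear 20 minute trace needs a rate below roughly 0.1 μM per minute, or about one turnover per enzyme per second. An active preparation could exceed that, and a slope fitted across the whole read would then understate activation. Since the readout is the initial rate, I'd simply fit the early linear portion after any brief dye lag.

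I expect a rising, saturating curve, with the blank-corrected rate as a percentage of control approximately equal to 100 + 30c/(5 + c), where c is in ng/mL. That gives about 103% at 0.5 ng/mL, 105% at 1, 115% at 5, 120% at 10, 124% at 20, 127% at 50 and 129% at 100. On a logarithmic dose axis, I'd sketch a sigmoid running from 100% towards 130%, centred near 5 ng/mL and almost flat over the highest doses.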